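Reporter assays are meant to measure how well a protein activates genes. However, a mutant of the cancer protein EWS/FLI can appear almost inert on an isolated DNA repeat and fully active on the promoter containing it, possibly through help from neighbouring factors. Removing an interaction's surroundings can conceal a real capability.

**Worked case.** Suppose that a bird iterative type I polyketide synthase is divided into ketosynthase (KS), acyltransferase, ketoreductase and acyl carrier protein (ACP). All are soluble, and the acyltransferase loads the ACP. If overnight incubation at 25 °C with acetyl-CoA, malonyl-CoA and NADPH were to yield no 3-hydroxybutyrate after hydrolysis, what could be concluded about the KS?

The KS corresponds to the mutant, and the detached ACP to the repeat without its promoter. Declaring the KS inactive would be premature. A well-loaded excised ACP can fail with its own active KS, possibly because productive contact requires tethering.

Here the first remedy is substitution rather than restoration. On limited evidence, the free-standing carrier of *E. coli* can succeed where altered boundaries and conditions cannot. Include it from the first assay, with each carrier at 100 µM holo protein, and verify loading and KS priming. KS-dependent product with either proves competence. If both fail, the KS fragment also comes under suspicion, and the intact enzyme should be tested.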